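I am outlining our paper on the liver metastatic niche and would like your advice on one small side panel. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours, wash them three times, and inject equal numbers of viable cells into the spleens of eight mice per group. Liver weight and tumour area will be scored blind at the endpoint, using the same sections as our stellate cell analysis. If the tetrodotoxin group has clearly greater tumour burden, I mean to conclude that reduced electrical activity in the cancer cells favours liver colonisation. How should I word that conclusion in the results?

Your two groups of cells differ in the dish by a day of sodium channel blockade, but it is worth following them into the mouse. Tetrodotoxin binds reversibly, and three washes should remove nearly all of it. That makes an effect of carried-over toxin on the host unlikely. It also means the treated cells are probably free to fire as they reach the liver, and throughout the growth that produces your endpoint.

What they carry with them is whatever a day of silence has changed. Excitable cells can compensate for prolonged blockade by increasing their excitability, so these neuroendocrine cells could arrive more active than the controls. They could also retain a lasting suppression, or fire normally with an altered transcriptional state. I cannot tell which from this design, and the vehicle group cannot either. Greater burden would therefore be compatible with your interpretation and with its opposite, that extra activity after washout helps colonisation.

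The other concerns are smaller. Injecting equal viable numbers largely handles toxicity in culture, and 1 µM tetrodotoxin is selective enough that an unrelated target is not my main worry. Blind scoring protects the area measurement, while liver weight offers a check independent of which sections were cut for the stellate analysis. Eight mice per group can support a clear difference, although endpoint burden combines seeding with later growth. The difference would be believable, but its electrical explanation would be untested.

Write: “Pretreatment with tetrodotoxin for 24 hours, followed by washout, increased liver tumour burden after intrasplenic injection. Electrical activity after washout was not measured, and rebound hyperexcitability cannot be excluded.” Leave out the claim that reduced activity favours colonisation. I am confident this panel cannot establish that direction, although rebound itself is only a risk.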